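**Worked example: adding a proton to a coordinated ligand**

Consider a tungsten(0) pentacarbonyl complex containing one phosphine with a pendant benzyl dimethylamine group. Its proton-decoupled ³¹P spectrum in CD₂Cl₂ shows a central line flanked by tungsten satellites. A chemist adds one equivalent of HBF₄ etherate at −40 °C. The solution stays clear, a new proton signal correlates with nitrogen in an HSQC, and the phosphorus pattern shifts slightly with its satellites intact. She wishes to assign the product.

One-bond metal–phosphorus coupling shows that a phosphine is still coordinated. Acid can destroy that bond in labile silver chloride complexes, where AgCl precipitation drives phosphonium formation. Cold HCl is then useful because chloride apparently stabilizes the bound silver.

This compound, however, is a substitutionally inert tungsten carbonyl, with no silver chloride to lose. An acid with a weakly coordinating anion is appropriate. The satellites establish coordination, and the HSQC places the proton on nitrogen. She can assign the product as the ammonium tetrafluoroborate salt of the intact complex.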